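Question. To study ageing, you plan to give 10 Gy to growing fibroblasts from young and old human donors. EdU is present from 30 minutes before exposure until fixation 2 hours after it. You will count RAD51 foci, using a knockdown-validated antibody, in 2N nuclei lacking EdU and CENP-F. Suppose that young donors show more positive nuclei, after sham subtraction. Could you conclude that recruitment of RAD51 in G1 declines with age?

Model answer. Nonspecific staining is the obvious objection, but the antibody has been validated by knockdown.

The weakness is that cells are classified at the end, while the conclusion concerns their state at the start. Whenever individuals can change class in between, they bring the effects of treatment with them, and the class they enter gets the credit.

Here, a cell irradiated in G2 or mitosis may divide into two damaged daughters. Both are 2N and lack CENP-F, and neither has EdU, because their mother finished replicating before it was added. The G2 checkpoint cannot be assumed to prevent this, even at this dose. Such daughters probably inflate the G1 count, and could supply all of it. If young cultures divide more, that alone could mimic an effect of age on repair.

The conclusion therefore does not follow: these cells were in G1 at fixation, but not necessarily at irradiation. For each donor, prepare sham and irradiated cultures, each with vehicle or nocodazole to block division. Start at 50 ng/mL, from 1 hour before exposure until fixation. Exclude mitotic and 4N cells, score about 200 G1 nuclei per set in three experiments, and subtract the matching shams. Confirm that irradiated S/G2 cells still form foci in the drug. A signal that vanishes was probably inherited, whereas an age difference that survives the block would support a difference in recruitment within G1.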